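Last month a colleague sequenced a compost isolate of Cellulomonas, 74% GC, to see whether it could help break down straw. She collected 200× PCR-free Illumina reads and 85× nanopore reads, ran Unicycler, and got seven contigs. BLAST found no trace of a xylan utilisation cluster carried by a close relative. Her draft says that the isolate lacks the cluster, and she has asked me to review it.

Most people would first loosen the BLAST thresholds, but no search finds sequence omitted from the assembly. Unicycler builds on the Illumina graph and inherits its gaps. Above 70% GC, these can exceed a tenth of the genome, even with deep PCR-free data. The evidence is thin and labs differ, so she should test her own isolate.

I would ask her to assemble the nanopore reads alone with Canu, subsample to check that size and contiguity have plateaued, and polish with Pilon. She should then align both assemblies at the nucleotide level, discounting contaminants and duplicated contig ends, and look for the cluster in each. Extra sequence with normal nanopore depth but little Illumina depth suggests library bias.

Finally, she should map raw nanopore reads to the relative. Coverage throughout the cluster indicates presence. "Lacks" is justified only if the long-read assembly misses it and no reads specifically cover it, ideally with some joining its flanks. Until then, the draft should say "not detected in the Unicycler assembly."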